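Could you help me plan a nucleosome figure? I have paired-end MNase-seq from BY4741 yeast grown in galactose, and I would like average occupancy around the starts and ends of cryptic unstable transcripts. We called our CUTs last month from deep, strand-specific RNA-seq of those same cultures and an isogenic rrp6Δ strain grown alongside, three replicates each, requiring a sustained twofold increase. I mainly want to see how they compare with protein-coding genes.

You can average over your whole list. Membership becomes a worry when a catalogue is inherited from a less sensitive platform or different conditions, because entries that do not respond to Rrp6 loss can lend their chromatin features to the mean. Yours were selected for that very response, with deep replicated data in your own strain and medium. Testing them again would just repeat the selection.

1. Build occupancy tracks from mononucleosome-sized fragments, normalise for depth, and combine replicates once you have seen that they agree.

2. Extract 500 bp around every start and end, flipping minus-strand transcripts. Leave distances unscaled so that nucleosome spacing is preserved.

3. Plot the mean at each position with a confidence band. Treat coding genes identically, and add stable noncoding transcripts if you have them.

4. If CUTs show a 3′ trough, see whether adjacent promoters or MNase's preference for AT-rich DNA could explain it.

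If the 3′ profile is level, write that you found no well-defined depleted region. CUT termination is heterogeneous and could smear a real one.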